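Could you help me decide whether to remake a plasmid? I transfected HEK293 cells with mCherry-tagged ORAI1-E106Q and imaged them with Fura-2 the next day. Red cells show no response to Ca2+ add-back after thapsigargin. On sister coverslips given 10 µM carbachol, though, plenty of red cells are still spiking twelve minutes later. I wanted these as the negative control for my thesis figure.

Keep the plasmid, because a working construct can give both results. Influx too small for Fura-2 to detect probably refills the stores between spikes. E106Q largely silences HSG salivary cells but may only partly inhibit HEK293 cells, so a flat add-back does not qualify it as your negative control.

Use ORAI1/2/3 triple knockouts or cells in 5 µM Gd3+ for that role. Image them alongside mCherry-only and mutant cells in 2 mM Ca2+, with carbachol adjusted so most controls oscillate. Zero entry should allow a few spikes at most.

The hidden influx is an inference, so test it by giving spiking mutant cells 5 µM Gd3+. If they stop, remaining entry was probably sustaining them. End Gd3+-free runs with thapsigargin to relate each cell's spiking to its maximal entry.

For each coverslip, report oscillating, plateau and nonresponding fractions, plus frequency among oscillators, since partial block can turn plateaus into oscillations. If a group runs down, repeat in 1 mM Gd3+ to block both entry and extrusion. Recovery indicates intact release and reuptake.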